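To measure how much live virus a vaccine contains, laboratories dilute it onto cells and count the cultures that show damage. With mild Newcastle disease strains, some cells become infected but look nearly normal, and the count comes out low. The weakness is a general one: when seeing something depends on a later event, a faint result may mean only that the later event seldom happened.

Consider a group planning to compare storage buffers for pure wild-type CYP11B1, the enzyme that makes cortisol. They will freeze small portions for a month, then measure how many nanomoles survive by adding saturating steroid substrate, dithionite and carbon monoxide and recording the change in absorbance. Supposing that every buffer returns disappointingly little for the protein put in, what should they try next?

Intact enzyme here is like infection, and the colour change is like cell damage. Between them lies a necessary event, in which dithionite hands the enzyme's iron an electron so that the gas can bind. Survivors that receive no electron are written off, and good buffers may be rejected.

Before trying more buffers, the group should change the assay. Dithionite reduces just a portion of CYP11B1, even with ample substrate. Replacing the steroid with the detergent Cymal-5, at 5 mM, allows full conversion, a property that several other detergents lack. They should inspect absolute spectra, since subtraction conceals unreduced enzyme, and look for the 392 nm peak to disappear as the 448 nm peak forms. Reading unreduced, steroid-saturated enzyme at 393 nm (ε = 96 mM⁻¹ cm⁻¹) provides a cross-check, though it can include inactive heme.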